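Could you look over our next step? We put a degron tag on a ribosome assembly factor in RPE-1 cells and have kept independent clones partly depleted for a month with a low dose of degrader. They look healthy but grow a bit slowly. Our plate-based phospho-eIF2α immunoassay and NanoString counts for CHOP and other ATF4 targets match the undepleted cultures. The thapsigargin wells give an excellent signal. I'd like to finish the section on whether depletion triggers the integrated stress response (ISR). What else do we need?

You need a measurement of ATF4 translation. A month of mild depletion allows feedback and adaptation that may flatten both phosphorylation and target transcripts, whichever instrument reads them. Your thapsigargin wells show that you can detect a large response, but a small one could still be hidden. For now, write that the markers were unchanged and low-level activation is not excluded.

First, transduce your clones and untagged parental cells with a red fluorescent protein downstream of ATF4's two upstream open reading frames. Include GFP on a separate copy of the same promoter to account for promoter activity and general translation. Stay below 50% transduction and sort everything alike. Then repeat the month with and without degrader. The untagged cells will reveal effects of the compound itself.

Next, split each culture between vehicle and the ISR inhibitor ISRIB. Start at 500 nM for 24 hours, check inducibility with 250 nM thapsigargin overnight, and titrate both for RPE-1.

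Collect 5,000 or more single cells per sample on a flow cytometer on four different days. Calculate each cell's red/GFP, then divide the sample median by that day's median for the same clone, undepleted and vehicle-treated. Call this R. Each day is one replicate, so add days if they vary widely.

For rescue, express a blue fluorescent fusion of the factor that lacks the degron, with the blue tag alone as the control. Keep the degrader present and compare R in blue-positive cells.

Call the ISR active if depletion reproducibly lifts R above 1 across clones and both ISRIB and rescue bring it back toward baseline. Plot the colors separately, since losing GFP also lifts R. Test the depletion-by-ISRIB interaction, since undepleted cells may respond too.

The evidence for this approach is narrow and comes from knockouts, with no established cutoff. If you can, confirm by ribosome profiling that endogenous ATF4 gains footprints without a matching gain in mRNA.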